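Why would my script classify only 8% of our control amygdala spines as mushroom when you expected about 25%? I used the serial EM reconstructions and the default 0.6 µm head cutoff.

Most likely the 0.6 µm cutoff is too strict for your spines or for the way the script measures them. That value comes from hippocampal work and doesn't automatically transfer to amygdala. If many heads are 0.45 to 0.6 µm wide, a small shift could turn 25% into 8%. The 25% is also only a rough expectation, so your result may be right.

I'd check these in order:

- The cutoff may fall just above a crowded part of the distribution. Plot head diameters and rerun at 0.4, 0.45, 0.5 and 0.55 µm. A steep change means the percentage mostly reflects the definition.
- The script may use a different diameter. The usual criterion is maximum head width, whereas equivalent-sphere or inscribed-sphere diameters read smaller on irregular heads. Switch to maximum width, and confirm that it isn't returning a radius.
- The scale or meshes may be off. Verify pixel size, section thickness and any downsampling, and compare a few heads before and after smoothing, which can shrink them.
- Another rule may be rejecting large heads. Count spines above 0.6 µm regardless of class. If that is well over 8%, inspect the head-to-neck ratio and stubby rules.
- The sample may favour small spines. Large ones are more often cut off by the ends of a short series, so select spines originating well inside the volume, and check whether filopodia inflate the denominator.

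The quickest way to separate these is to measure and classify about 50 random spines by hand, blind to the script's output. Different diameters point to measurement, while matching diameters with different labels point to the rules. If both agree and calibration and sampling are sound, accept 8% for that definition, nucleus and age.

Avoid tuning the cutoff to reach 25%. Fix it before comparing groups, and make head volume your main measure, with animal as the replicate, since spine shapes form a continuum.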